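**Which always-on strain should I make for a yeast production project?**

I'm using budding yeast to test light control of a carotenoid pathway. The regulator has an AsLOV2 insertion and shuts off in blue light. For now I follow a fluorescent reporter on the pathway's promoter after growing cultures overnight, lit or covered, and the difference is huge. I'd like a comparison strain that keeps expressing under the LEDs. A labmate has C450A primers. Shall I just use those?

I'd order Q513L primers instead (full-length phototropin numbering). During overnight illumination, C450V can still respond some twentyfold, and so can the "lit" mutant I532E/A536E. Don't assume C450A is safer, as it blocks the same step as C450V. Q513L interrupts signaling from the flavin to the Jα helix.

This advice rests on limited mammalian-cell evidence, and other labs' results are mixed, so check your yeast. Grow mutant and parent overnight, lit and covered, and subtract plain-yeast fluorescence. You want equal mutant signals in both conditions, close to the covered parent's.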